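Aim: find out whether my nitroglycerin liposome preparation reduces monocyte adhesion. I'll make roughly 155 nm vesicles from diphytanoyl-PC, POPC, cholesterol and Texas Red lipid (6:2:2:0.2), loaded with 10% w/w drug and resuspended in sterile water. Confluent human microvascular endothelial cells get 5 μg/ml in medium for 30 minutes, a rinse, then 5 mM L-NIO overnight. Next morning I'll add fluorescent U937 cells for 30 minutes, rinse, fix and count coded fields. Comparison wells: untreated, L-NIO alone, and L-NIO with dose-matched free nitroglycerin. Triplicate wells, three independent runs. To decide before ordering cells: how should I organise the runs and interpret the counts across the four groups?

Liposome wells differ from L-NIO wells by lipid as well as drug, and the free-drug group does not cancel that difference. Lipid could alter endothelial activation, but this is a few micrograms per millilitre of phosphatidylcholine and cholesterol, applied for 30 minutes and rinsed away. A large effect the next morning is unlikely from clean material. More importantly, the aim concerns the whole preparation, so any carrier contribution is part of the effect being tested. Empty liposomes become necessary when attributing a benefit specifically to the nitroglycerin.

The free-drug comparison matches the amount applied, but the rinse may remove free drug more thoroughly than cell-associated vesicles. Such retention would be a legitimate advantage of the formulation, although it would not demonstrate greater potency at equal intracellular exposure. If 5 μg/ml means total preparation at 10% drug, the match is about 0.5 μg/ml, or 2.2 μM nitroglycerin.

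Texas Red is also present in only one group. Endothelial puncta are unlikely to be mistaken for whole monocytes, and a green U937 label removes the ambiguity.

The four groups can go ahead as planned. Each run should contain all four in triplicate on one plate, with varied positions, matched water or solvent additions, identical rinses and one labelled U937 suspension. Average fields within wells and wells within runs, then compare groups within each of the three runs. First confirm that L-NIO raises adhesion above untreated and that monolayers remain intact. The primary comparison is liposomes plus L-NIO against L-NIO alone, where consistently lower counts show that the preparation reduces L-NIO-induced adhesion, with untreated wells marking full prevention. Counts below the free-drug group show an advantage under this brief exposure, while similar reductions mean that both work without a demonstrated advantage. If L-NIO fails to raise adhesion, that run cannot test protection.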